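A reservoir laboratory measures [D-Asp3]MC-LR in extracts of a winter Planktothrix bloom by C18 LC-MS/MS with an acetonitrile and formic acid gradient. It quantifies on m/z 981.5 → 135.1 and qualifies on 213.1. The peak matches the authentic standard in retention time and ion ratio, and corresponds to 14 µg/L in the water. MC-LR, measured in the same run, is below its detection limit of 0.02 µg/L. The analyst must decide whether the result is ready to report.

Before accepting a result for a demethylated microcystin, compare it with the amount of its fully methylated counterpart. Abundant MC-LR can be accompanied by small amounts of dmAdda variants, which lack a methyl on the Adda backbone. Some coelute with [D-Asp3]MC-LR on C18 and share its precursor and both routine fragments. A minor [D-Asp3]MC-LR peak can then read high while passing its identity checks. Such samples call for quantifying on 981.5 → 539.3, qualifying on 375.2, and watching 553.3 and 361.2 for the variants.

In this reservoir, however, MC-LR is undetectable, and the analyte is at least 700 times more concentrated. Assuming equal response, the fractional overestimate is the amount of interferent divided by the amount of analyte. Minor companions of a compound that is itself too scarce to detect cannot make that fraction appreciable.

The routine transitions are therefore suitable. The analyst should read the 135.1 area against the calibration curve, confirm that the blanks and recovery are acceptable, and report 14 µg/L with the usual uncertainty.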